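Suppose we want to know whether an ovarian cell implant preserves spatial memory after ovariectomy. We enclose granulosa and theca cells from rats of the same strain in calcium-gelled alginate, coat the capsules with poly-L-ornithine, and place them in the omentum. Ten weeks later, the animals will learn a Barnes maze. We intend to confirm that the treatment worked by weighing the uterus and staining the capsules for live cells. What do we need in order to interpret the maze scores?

Measure estradiol every week, so that you know what the brain is receiving when the animal enters the maze. Ten weeks is day 70. In some implants of exactly this kind, estradiol starts falling around day 40–60 and continues down through day 90. You might conclude that hormone replacement does little for memory when you have actually tested a dwindling dose.

Would your planned checks warn you? They would not. The uterus still benefits, and most of the cells are alive. Progesterone stays level, and FSH and LH remain suppressed. Even one estradiol sample can mislead you, because the value is still above that of untreated rats.

Now, laboratories disagree on whether calcium-gelled implants fade, so begin with a pilot of your own. First, set up implanted, empty-capsule and ovary-intact groups. Second, assay estradiol and progesterone weekly through day 90, and plot each animal separately. Third, retrieve the capsules and look for mineral.

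Fourth, read the curves. If estradiol merely wobbles, your gel is fine. If it alone heads downward for several weeks, suspect the gel, whether or not you see deposits.

Fifth, in that event, make two batches that differ only in crosslinking. Gel the 1.5% weight-per-volume alginate with calcium chloride for one and strontium chloride for the other. You must establish the strontium concentration and gelling time yourselves. Strontium keeps estradiol steady for 90 days in affected coated omental capsules, although the evidence is narrow and its safety has yet to be established. If both batches decline, or progesterone drifts too, look into cell loss, oxygen supply and luteinization.

Finally, run the memory experiment with empty capsules made from the matching gel, and continue the weekly bleeds, scheduling them away from maze sessions. Use calcium if your pilot held steady, and use strontium if that is what carried estradiol through the testing period.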